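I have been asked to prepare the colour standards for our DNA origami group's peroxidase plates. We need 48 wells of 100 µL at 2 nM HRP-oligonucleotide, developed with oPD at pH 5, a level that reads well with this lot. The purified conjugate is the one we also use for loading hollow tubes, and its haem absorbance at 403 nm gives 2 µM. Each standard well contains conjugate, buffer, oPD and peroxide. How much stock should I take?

My first thought is a simple dilution, so I should check that the stock concentration counts the thing that makes the colour.

That would be doubtful for HRP hybridised inside origami and quantified by DNA absorbance. Such a reading includes empty structures, and enclosure may change the enzyme's rate. Per origami, open tubes at pH 5 can be about fivefold slower than free conjugate with oPD and slower still with TMB, while HRP in well-loaded closed cages can turn over roughly ten times faster with ABTS at pH 7.5. Results are mixed for untested reasons, so with loaded origami I would measure its rate per mole against free conjugate in our own buffer and substrate before fixing amounts.

These wells, however, contain no origami. The enzyme is free in solution, it was quantified through its own haem, and the 2 nM target belongs to this very lot. There are no empty tubes to count and nothing encloses the enzyme, so the ordinary dilution is right.

1. The wells need 2 nM × 100 µL × 48 / 1000 = 9.6 pmol.
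2. I will prepare enough for 60 wells to cover pipetting losses. That is 12 pmol, or 6 µL of the 2 µM stock.
3. I will add those 6 µL to 2,994 µL of assay buffer, giving 3 mL at 4 nM.
4. Each well gets 50 µL of this solution, and separate blank wells get 50 µL of buffer.
5. I will start the reactions with 50 µL of fresh, double-strength oPD and peroxide in the same buffer, bringing the conjugate to 2 nM.
6. I will keep the plate dark, read it at our usual time and subtract the blanks.

I am taking 6 µL of stock, with no correction factor.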